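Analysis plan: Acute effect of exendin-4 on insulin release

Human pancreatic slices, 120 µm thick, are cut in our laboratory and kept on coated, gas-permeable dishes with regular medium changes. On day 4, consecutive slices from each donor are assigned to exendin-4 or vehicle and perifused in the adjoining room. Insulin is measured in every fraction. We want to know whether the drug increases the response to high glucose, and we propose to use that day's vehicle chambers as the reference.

The first consideration is whether the reference is sound. Slices tested within hours of cutting, and probably of shipping, have a temporarily weakened glucose response and need about a day in well-oxygenated culture. Ours will have spent four days on gas-permeable dishes without leaving the laboratory. That concern therefore does not apply, and we will use the vehicle chambers as proposed.

1. On day 4, slices will be shaken at 37 °C for 60–90 minutes in Krebs buffer containing 3 mM glucose, for the same time in both groups.
2. Each chamber will receive three or four slices, followed by a 90-minute flush with that warm buffer at 100 µL/min.
3. We will collect fractions every minute through 3 mM glucose, 16.7 mM glucose, a return to 3 mM glucose and finally 30 mM KCl. Drug or vehicle will be present during the high-glucose period.
4. Before treatment labels are revealed, traces will be reviewed for a steady baseline and a clear KCl response. We will then confirm that the vehicle chambers responded to glucose. A biphasic shape will not be required.
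5. The stimulation index will be the insulin in each fraction divided by that chamber's mean basal insulin. We will also tabulate absolute secretion, since a leaky baseline reduces the index.
6. We will integrate the index over an identical high-glucose window for every chamber and average replicate chambers within each donor and treatment.
7. The drug effect for each donor will be the exendin-4 area minus the vehicle area. Because donors differ greatly, we will show each paired difference, together with the mean and its confidence interval, counting donors as the independent units.

A consistently positive difference will be read as enhancement of glucose-stimulated secretion in four-day cultures.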